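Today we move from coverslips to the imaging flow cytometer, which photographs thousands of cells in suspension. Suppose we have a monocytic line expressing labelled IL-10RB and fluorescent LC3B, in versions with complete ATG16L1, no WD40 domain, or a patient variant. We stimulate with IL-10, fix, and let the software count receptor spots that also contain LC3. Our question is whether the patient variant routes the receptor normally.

Any snapshot, whatever instrument takes it, shows roughly how often things arrive multiplied by how long they stay. IL-10RB seems to stay with LC3 only briefly. With cytokine alone, your thousands of cells will just give you a very precise measurement of something close to background.

So you slow the exit. Give every line bafilomycin A1, starting at 75–100 nM for one to two hours, then add about 50 ng/ml IL-10 for 30 minutes with the drug still there.

Some of you will object that bafilomycin stops LC3-associated phagocytosis, which also requires the WD40 domain. It does, and you should avoid it as a trap there. But needing the same domain does not imply the same drug sensitivity. Here the drug exposes the WD40 dependence.

Score the LC3-positive fraction of receptor spots, report total spots too, and calculate (variant − deletion)/(full-length − deletion). The evidence is thin and comes from microscopy, so first confirm that your controls separate on this instrument, using drug-only cells and shifted channels to judge background.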